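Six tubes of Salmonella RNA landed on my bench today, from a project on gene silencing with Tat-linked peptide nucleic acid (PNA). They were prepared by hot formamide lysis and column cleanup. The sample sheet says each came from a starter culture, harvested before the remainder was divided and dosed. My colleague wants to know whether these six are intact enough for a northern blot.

Do I need to question the extraction first? Hot formamide becomes a concern when the bacteria have been exposed to intact Tat-PNA. Their 23S and 16S rRNA can then run at the wrong apparent size, even after a column and even if the PNA is scrambled. For such samples I would compare lysozyme lysis on the same culture before interpreting the bands.

These cells, however, were collected before dosing. They never met the conjugate, so that artifact has no way to arise, and the existing preparations are suitable for an ordinary integrity check.

I will load equal amounts on a denaturing gel beside a ladder and a trusted preparation from the same strain. That reference matters because Salmonella naturally processes its 23S rRNA into fragments. Sharp bands matching the reference will clear a tube for blotting. If the bands have faded into a downward smear, I will read that as degradation and replace the sample. There is no reason to change the lysis for this job.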